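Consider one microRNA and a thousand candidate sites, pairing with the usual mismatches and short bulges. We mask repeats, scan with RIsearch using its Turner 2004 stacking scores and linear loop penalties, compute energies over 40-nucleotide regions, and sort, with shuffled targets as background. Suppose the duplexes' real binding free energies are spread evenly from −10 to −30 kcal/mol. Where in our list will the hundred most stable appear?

I'll start with the spacing. A thousand sites spread evenly across 20 kcal/mol gives 50 sites per kcal/mol, so the hundred most stable lie between −30 and −28. An error of 1 kcal/mol moves a site about 50 places.

My main concern is whether the simplified energy model scrambles that order. RIsearch retains the nearest-neighbour stacking terms that supply most of the stability, but approximates loops and bulges with linear penalties. A constant offset would leave the ranking alone, so only errors that differ between duplexes matter. For ordinary mismatches and short bulges, I would roughly estimate those at 1 to 2 kcal/mol. Sending a top site to the middle of the list would take about 8 to 10. Large or very asymmetric loops could produce bigger errors, but those aren't the duplexes described.

I also wonder whether 40 nucleotides could clip a site. A microRNA of about 22 nucleotides with a few short bulges fits comfortably, so that should cost little.

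I therefore expect the hundred most stable to sit at or near the top of the list. Roughly 65 to 80 should fall within the first hundred places, and nearly all within the first 200 to 300. Their exact order will be noisy, and sites near −28 kcal/mol will trade places with slightly weaker neighbours, but the overall ranking should hold. To recover almost all of them, I would keep about the top 250.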